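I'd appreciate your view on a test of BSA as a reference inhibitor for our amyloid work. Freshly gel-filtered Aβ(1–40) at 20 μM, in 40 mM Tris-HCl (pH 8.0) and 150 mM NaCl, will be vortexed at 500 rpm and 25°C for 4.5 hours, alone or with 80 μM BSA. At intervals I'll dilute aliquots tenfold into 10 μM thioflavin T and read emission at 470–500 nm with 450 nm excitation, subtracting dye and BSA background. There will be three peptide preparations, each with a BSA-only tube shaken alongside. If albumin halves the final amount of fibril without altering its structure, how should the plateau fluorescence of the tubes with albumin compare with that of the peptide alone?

The background-corrected plateau with albumin should be roughly half that of the peptide alone.

For fibrils of the same structure, thioflavin T fluorescence is approximately proportional to fibril mass as long as the dye is in excess. After dilution you have at most 2 μM peptide against about 10 μM dye, and fibrils bind well under one dye molecule per peptide, so that condition is met.

The natural question is whether the 8 μM BSA carried into the reading takes up enough dye to dim the fibrils. Albumin does bind thioflavin T, but fairly weakly, so at these concentrations most of the dye should remain free. Any competition would push the ratio only modestly below one half. The fluorescence of albumin-bound dye is removed by your BSA-only tube, which has had the same shaking, and BSA absorbs essentially nothing at your excitation or emission wavelengths.

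Calculate the ratio within each peptide preparation once both curves have levelled off, and expect the three values to scatter around 0.5.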